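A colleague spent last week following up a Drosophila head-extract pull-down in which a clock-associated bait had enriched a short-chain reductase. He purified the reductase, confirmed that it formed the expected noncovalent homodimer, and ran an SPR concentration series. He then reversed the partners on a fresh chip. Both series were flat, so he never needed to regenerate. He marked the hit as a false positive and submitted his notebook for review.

The runs support a narrower conclusion, which is that the bait does not detectably bind the assembled reductase. Reversing the partners addresses tethering problems but leaves the dimer interface closed. If the bait caught lone subunits in the extract through that interface, he would get exactly these traces.

He should change the entry to unresolved and test the monomer. The reductase needs light amine coupling at low density, so that one subunit of each pair can wash away. He should then expose it to 10 mM glycine for 30–60 seconds, using the mildest effective pH between 3 and 2. The essential observation is that the immobilized signal, back in running buffer, falls to half and stays there. Only then does repeating the bait series test the monomer.

A further negative would justify his rejection. Concentration-dependent binding would keep the hit alive, provided that unrelated analytes do not bind and the bait ignores an unrelated acid-treated protein. How common such cases are is unknown, so he should corroborate a positive by comparing interface and noninterface peptides over immobilized bait.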